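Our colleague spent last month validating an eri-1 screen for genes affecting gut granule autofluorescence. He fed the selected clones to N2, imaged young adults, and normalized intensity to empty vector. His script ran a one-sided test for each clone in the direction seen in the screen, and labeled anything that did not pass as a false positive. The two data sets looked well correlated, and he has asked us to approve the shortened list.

The list is not ready, because the script gives the same label to a clone that does nothing and one that strongly does the opposite. It assumes that eri-1 merely magnifies wild-type responses. Weakening is common on transfer, but a few hits can reverse, and a good correlation will not reveal them.

The essential fix is to restore the rejected clones and analyze them two-sided. He should express each effect as log2(knockdown / own-strain vector control), then sort the hits into retained, weakened, unresolved and reversed groups. A reversal requires the strains' confidence intervals to lie on opposite sides of zero. Intestine-specific genes deserve the same scrutiny as the rest.

Because the strains were imaged at different times, any such clone needs a fresh, stage-matched comparison, with images checked for arrest and intestinal injury. If the disagreement persists, he should weaken the RNAi in eri-1 by dilution with vector bacteria. An N2-like response would suggest that partial and severe depletion have opposite outcomes. Otherwise, gut-restricted and neuronal knockdowns can test whether the extra tissues reached explain it. Neither mechanism is established, and eri-1 physiology could contribute, so regulatory labels should wait for mutant or rescue data.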